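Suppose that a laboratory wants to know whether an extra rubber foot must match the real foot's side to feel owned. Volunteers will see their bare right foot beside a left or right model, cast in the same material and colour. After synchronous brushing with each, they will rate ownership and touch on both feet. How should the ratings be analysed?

Unequal realism is the obvious concern, but the models share their material and colour.

The subtler issue is that the ratings cover two experiences, and combining them would mute a change restricted to one. In the same way, an enzyme can remodel the few protein complexes it binds without visibly altering a measurement of them all.

Touch may be the untouched majority here. With a visible real hand, a wrong-sided rubber hand appears to preserve double touch while reducing ownership. If feet do likewise, a combined score could falsely suggest that either model will do.

Test side on the ownership items alone, using a paired t-test. Because the extension to feet is only a suspicion, also calculate each volunteer's drop in ownership minus their drop in touch. That quantity should be reliably above zero if feet show the same split.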